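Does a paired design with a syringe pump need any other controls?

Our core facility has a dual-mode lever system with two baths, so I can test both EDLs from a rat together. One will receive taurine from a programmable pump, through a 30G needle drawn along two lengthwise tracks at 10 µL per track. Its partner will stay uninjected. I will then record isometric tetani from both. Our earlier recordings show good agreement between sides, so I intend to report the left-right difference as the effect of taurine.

Yes, it needs more controls. Pairing reduces variation between animals and the pump steadies the flow, but only one side is being pierced. Two lengthwise tracks from that needle are enough to weaken an isolated EDL's maximal contraction by approximately 30% with the pump switched off. Judging by needle area, you would predict just a few percent. Gentler infusion is unlikely to solve this, because 20 µL of saline carries no detectable penalty to begin with.

As designed, your experiment would give an injected-to-partner ratio of around 0.7 even if taurine did nothing.

Begin with two kinds of pilot pair. In the first, leave one muscle untreated and pass the needle through its partner without pumping, which measures the puncture loss. In the second, give one muscle the dry passes and the other vehicle, which measures the fluid loss. Randomize sides, match the time from dissection to recording, and fix the number, length and direction of tracks.

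Evaluate these pairs at 100–200 Hz, as agreement between twitches can conceal the injury. Untreated muscles should deliver the facility's usual force, and the dry and vehicle partners should be close. If vehicle is clearly worse, investigate its composition and volume. If both are too weak to be useful, shorten the tracks or drop one before lowering the volume.

For the main experiment, put taurine in one side and vehicle in the other. That difference is the one you can attribute to taurine. For any later challenge, express each muscle's force relative to its own post-injection baseline. Present absolute specific forces as well, including the untreated values, so readers can see what delivery cost.

The evidence for the size of the loss is narrow, so let your pilot ratio overrule 0.7, and measure it again if you change the muscle, gauge, path or volume.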